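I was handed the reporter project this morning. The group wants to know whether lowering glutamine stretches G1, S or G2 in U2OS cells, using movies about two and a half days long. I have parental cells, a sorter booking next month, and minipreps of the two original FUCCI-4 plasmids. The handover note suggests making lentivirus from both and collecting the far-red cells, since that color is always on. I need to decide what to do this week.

The far-red protein is H1-Maroon1, and keeping it stably expressed can impair U2OS proliferation. If I select for it, I might have a slow line before I even lower the glutamine. The evidence is narrow and the mechanism unsettled, but the marker only adds chromosome condensation, which I don't need. The other three reporters distinguish my phases, so cloning comes first.

1. I'll confirm the EcoRI sites on the mTurquoise2-SLBP map, cut out H1-Maroon1, gel-purify and religate the backbone, and sequence the junction.
2. That leaves no constant color to select on. I'll put SV40-driven resistance cassettes into the MluI sites, using neomycin for SLBP and hygromycin for Geminin/Cdt1.
3. I'll package each vector separately, transduce with both, and select for four to seven days. My starting doses will be 200 µg/mL G418 and 150 µg/mL hygromycin, adjusted by kill curves.
4. At least 48 hours after splitting, I'll sort asynchronous cells along the cycling path on a Geminin versus SLBP plot colored by Cdt1. For G1, I want low Geminin, moderate SLBP and modest Cdt1.
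5. The Geminin-low cells blazing with Cdt1 and SLBP will look like my best expressers, but I must leave them behind. They are often quiescent or senescent. Low Ki67, high p21 and large nuclei in a parallel culture will show me where to cut.
6. I'll freeze early and switch to freshly thawed, re-sorted cells within a month.
7. For tracking, I'll merge the three channels to segment nuclei, subtract perinuclear background, and inspect divisions, where nuclei can drop out.

Before changing any medium, I want to see growth matching the parental cells, gates agreeing with DNA content, and cells still dividing at the end of a full-length pilot.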